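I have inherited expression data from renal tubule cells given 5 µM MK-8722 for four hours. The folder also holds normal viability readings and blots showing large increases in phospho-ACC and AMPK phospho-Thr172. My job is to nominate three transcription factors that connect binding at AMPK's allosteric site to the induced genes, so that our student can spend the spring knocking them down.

These counts arise from whatever activated AMPK during those four hours, and there are two candidates. One is the drug binding the kinase. The other is AMP, which can rise when high doses disturb mitochondria. At a few micromolar, something like half the Thr172 response may depend on AMP sensing. If I run motif enrichment now, our student could spend months studying energy stress. Normal viability does not exclude that, and an AMPK knockout would silence both routes alike.

What matters most is getting a gene list at the right dose.

First, I will treat the same cells with 0.1, 0.3, 1, 2.5, 5 and 10 µM for four hours in the original medium, alongside vehicle and phenformin, my stress reference. I will blot for phospho-ACC, phospho-raptor and phospho-Thr172, then keep the lowest dose with strong substrate bands and nearly basal Thr172. If cells are too scarce for that, I will use 1 µM, diluting 10 mM stock tenfold in DMSO and then 1:1,000 into medium, for 0.1% DMSO. I will not add extra on a guess about serum binding.

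Next, I will check the route, since the drug can also raise Thr172 by shielding it from phosphatases. Direct responses should survive in cells expressing AMP-insensitive γ1 R299G, while AMP-driven ones should weaken relative to wild-type γ1. Without those cells, I can measure oxygen consumption or energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP), remembering that AMPK can buffer ATP and conceal mild stress. The usual window rests on brief treatments and has not been established for transcription, so this check is worth doing.

Finally, I will profile expression at the chosen dose and nominate factors from those genes. Candidates seen only at 5 µM will stay unassigned.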